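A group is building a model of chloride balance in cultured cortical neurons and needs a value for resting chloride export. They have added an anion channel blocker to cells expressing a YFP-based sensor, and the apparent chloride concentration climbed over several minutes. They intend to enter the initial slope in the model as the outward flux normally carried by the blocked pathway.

That slope equals lost export only if other fluxes stay unchanged. At room temperature, passive chloride approaches [Cl]out × 10^(Vm/59), with membrane potential Vm in millivolts. A blocker that depolarizes by 10 mV therefore raises this target by half, and can drive entry through unblocked routes.

Such entry needs external chloride and a voltage change, so test both. Repeat in about 8 mM chloride, substituting gluconate, and record the blocker's effect in current clamp. Persistence suggests pH or optical interference. Disappearance, together with depolarization, suggests added influx, so the slope cannot be entered as export.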